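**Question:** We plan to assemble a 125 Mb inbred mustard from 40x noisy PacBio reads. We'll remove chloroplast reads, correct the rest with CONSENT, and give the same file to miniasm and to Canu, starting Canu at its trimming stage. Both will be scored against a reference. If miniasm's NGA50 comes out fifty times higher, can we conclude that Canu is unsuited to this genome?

**Best answer:** Your design removes one stage of an integrated program and substitutes another tool's output. Later stages carry assumptions about what earlier ones deliver, so a poor score may reflect a bad pairing of tools that each work well elsewhere.

Here Canu's trimming and overlapping would receive CONSENT's reads. Leftover errors may fail Canu's stricter filters, although that explanation is untested. The comparison is tilted against Canu, and you would be blaming the genome for a fault of the pipeline.

At this genome size, replacing Canu's correction with CONSENT can cut NGA50 roughly 13- to 30-fold and lose a third of the assembly, even while miniasm does well on the same file. So give Canu raw reads and let it run every stage. Run miniasm both on corrected reads and on raw reads followed by polishing, since prior correction can fragment its assemblies too.

Miniasm may still win. Decide among those three complete pipelines on your real reads, using NGA50, misassemblies and base accuracy, and compare both total length and length in contigs over 50 kb with your 125 Mb.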